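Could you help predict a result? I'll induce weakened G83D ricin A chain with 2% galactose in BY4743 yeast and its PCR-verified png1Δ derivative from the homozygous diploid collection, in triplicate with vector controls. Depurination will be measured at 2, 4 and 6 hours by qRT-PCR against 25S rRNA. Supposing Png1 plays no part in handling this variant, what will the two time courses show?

If Png1 does nothing to this variant, I need some other difference between the strains to separate the curves. My first candidate is galactose, which is the carbon source as well as the inducer, so the shift also changes growth and ribosome production. Both strains share the same galactose machinery, though, and neither losing Png1 nor carrying the kanMX marker should appreciably alter that response. Normalising to total 25S rRNA accounts for differences in RNA recovery.

I also wonder about unrelated changes in the collection strain, since PCR confirms the deletion but says nothing about the rest of the genome. To matter, such a change would have to shift induction, plasmid maintenance or ribosome turnover substantially within six hours. That is possible, but nothing here suggests it. The diploid was also made by mating two haploid deletants, so recessive mutations carried by only one are masked. I would pursue this by complementation only if a difference appeared.

Finally, extraction and heating can break RNA at abasic sites, losing some of the template being measured. With identical handling, I expect a similar proportional loss in both strains, lowering the signals without separating them.

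I therefore predict that the two time courses will overlap within experimental scatter. Depurination should rise above the vector controls as induction proceeds, perhaps only slightly at 2 hours and more clearly at 4 and 6, with no consistent difference in onset or extent. Both vector controls should remain near background.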